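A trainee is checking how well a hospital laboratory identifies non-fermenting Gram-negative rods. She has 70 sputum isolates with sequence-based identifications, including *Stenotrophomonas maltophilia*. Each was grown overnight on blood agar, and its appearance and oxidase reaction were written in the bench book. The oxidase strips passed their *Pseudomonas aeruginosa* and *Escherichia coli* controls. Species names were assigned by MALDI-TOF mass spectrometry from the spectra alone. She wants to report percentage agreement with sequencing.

**1. When can the choice of oxidase product distort an accuracy figure?**

It can do so when biochemical software, such as MicroScan's, needs a separately entered oxidase result and the isolates may include *S. maltophilia*. Some products read strains of this species as positive where others read negative, and the standard controls do not expose the difference. That entry alone can produce another non-fermenter's name. In that setting, you would verify the product on several confirmed *S. maltophilia* isolates and check positives with another brand before recalculating.

**2. Could this have happened to the trainee's identifications?**

No, because her names came from the spectra alone. The oxidase readings stayed in the bench book, so even a wrong one could not have changed a species assignment. She needs no second product for this comparison.

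**3. How should she obtain her figure?**

She should divide the number of identifications that match sequencing by 70 and multiply by 100. As usual, she should also give agreement for each species and list wrong names separately from isolates left unidentified.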